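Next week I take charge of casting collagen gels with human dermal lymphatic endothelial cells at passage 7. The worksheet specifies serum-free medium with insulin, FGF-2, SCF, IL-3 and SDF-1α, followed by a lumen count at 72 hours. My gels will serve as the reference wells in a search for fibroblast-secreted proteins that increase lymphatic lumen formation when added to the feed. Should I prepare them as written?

I expect few tubes from this feed, and plenty of cords that look as though they are breaking up. That is a problem when an experiment needs established lymphatic tubes, and then I would supply forskolin, IBMX, SB239063 and tubacin from the beginning.

Here, though, my wells are the reference against which a protein must show that it encourages lumens. A low count leaves room for that gain to be seen, while an already well-formed network could obscure it. I will follow the worksheet and give the reference gels only the five factors and the protein buffer.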